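A hasty reader would blame the DNA when transformation of Ilyonectria fungi yields almost nothing. Yet the sugar supporting the wall-free cells can be responsible. Customary sorbitol nearly fails where mannitol works, and nobody knows why.

Similarly, a drug may seem feeble in a test of cargo loading into transport vesicles. The buffer's plentiful acetate binds the same protein pocket and possibly competes with it. Both times, a bulk ingredient escapes suspicion because it is standard.

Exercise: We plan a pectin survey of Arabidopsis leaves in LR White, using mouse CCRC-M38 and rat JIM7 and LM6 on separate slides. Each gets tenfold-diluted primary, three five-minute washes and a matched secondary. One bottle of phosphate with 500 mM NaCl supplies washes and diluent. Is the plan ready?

Solution: An inherited recipe exposes every reagent to a large excess of one component, enough for incidental effects to matter. Salt takes the place of sugar or acetate, and the rat antibodies are vulnerable. On one laboratory's observations, their binding can be inconsistent, probably weakened by salt, so pectin epitopes could be underestimated.

The plan needs amending, though here we reduce the ingredient instead of replacing it. Make a second bottle of 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for all JIM7 and LM6 washes and secondary dilutions. Keep the original for CCRC. If only rat labeling is faint, test both bottles on adjacent sections before doubting the secondary or the leaves.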